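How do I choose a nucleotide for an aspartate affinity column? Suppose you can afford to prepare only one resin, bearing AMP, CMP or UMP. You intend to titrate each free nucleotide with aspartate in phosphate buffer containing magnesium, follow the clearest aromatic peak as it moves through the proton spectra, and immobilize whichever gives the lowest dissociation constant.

AMP has two aromatic protons, and with aspartate H2 indicates tighter binding than H8. Aspartate still tends to favor UMP, but confirm that your purchase does not depend on the peak you followed.

**Diagnosis.** Fit each resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), where L is aspartate concentration. Use the quadratic equation unless Kd greatly exceeds nucleotide concentration. Compare the constants and their bootstrap intervals with shift size and saturation. This locates any disagreement without explaining it.

**Action.** Where protons agree, or only weak or nearly linear responses differ, fit one Kd per nucleotide, leaving each proton its own δ₀ and Δδmax. Display the per-proton spread, since this fit's accuracy is not established for these pairs. Where large, saturating responses conflict, list them individually and inspect pH, magnesium and referencing.

**Decision.** Omit each proton in turn, disregarding omissions that leave no well-constrained curve. Choose the leader if it stays ahead by more than the uncertainty. If it changes, name the responsible proton and measure binding by another technique before ordering resin.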